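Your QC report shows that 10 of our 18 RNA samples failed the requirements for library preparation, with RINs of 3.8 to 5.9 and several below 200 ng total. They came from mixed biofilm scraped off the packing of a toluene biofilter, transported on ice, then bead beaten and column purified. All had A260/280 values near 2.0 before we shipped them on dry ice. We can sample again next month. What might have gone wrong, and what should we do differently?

Most likely the RNA degraded between scraping and lysis, because ice only slows RNases. An A260/280 of 2.0 says nothing about integrity. Heating during bead beating is the next suspect, followed by dead biomass in older biofilm.

Next month, freeze samples in liquid nitrogen at the biofilter and transport them on dry ice, or use RNAlater if freezing is impractical. Collect two to three times more active biofilm, plus backups. Put frozen material straight into lysis buffer from a kit such as RNeasy PowerBiofilm, beat in 30-second bursts with cooling, and quantify by Qubit.

Beforehand, extract a fresh culture with your current method. Poor integrity would implicate the extraction. If promptly frozen biofilm still gives RINs near 5, ask us about low-input preparation with rRNA depletion, which often tolerates this.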